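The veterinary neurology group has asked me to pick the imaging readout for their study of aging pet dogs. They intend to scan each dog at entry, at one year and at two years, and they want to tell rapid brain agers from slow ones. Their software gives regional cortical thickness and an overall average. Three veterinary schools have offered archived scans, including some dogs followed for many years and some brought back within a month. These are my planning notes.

My instinct is to take the overall average because it will be the steadiest number. But telling dogs apart also requires real differences in their rates, and averaging smooths some of those away. In healthy adult people, the two losses about cancel, leaving the mean near or a little above the middle region. I can't assume that holds for dogs or this software, so I need both quantities for every readout.

First, I'll have all scans processed longitudinally, against each dog's own template. Handling visits separately can sacrifice a large share of the reliability.

Next comes S, the variance of individual slopes. I'll select comparable dogs with at least four scans across more than four years, remove curved age trends and sex and scanner effects, and fit each slope in percent per year. Leftover noise will push S up somewhat, and loss of the frailest dogs will pull it down. Two-year slopes would probably tell me more about noise than about aging.

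For the error variance, E, I'll use the dogs rescanned after days or weeks, compute each pair's percentage difference, and halve the variance. Back-to-back scans share positioning and physiological state, so they could look misleadingly good.

Then reliability is S/(S + E/T), where T is the sum of squared distances of the scan times from their mean. Years 0, 1 and 2 give T = 2, exactly what I'd get without the middle visit. Years 0, 2 and 4 give 8. That fourfold gain belongs at the top of my reply, provided enough dogs can be followed that long.

Finally, I'll swap which school supplies S and which supplies E, since one archive's ranking may not survive in another. For dogs with three or more scans, I'll compare E/T with their squared slope standard errors. A mismatch would make me question the rescans, or my assumptions of linear decline and independent errors across visits.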